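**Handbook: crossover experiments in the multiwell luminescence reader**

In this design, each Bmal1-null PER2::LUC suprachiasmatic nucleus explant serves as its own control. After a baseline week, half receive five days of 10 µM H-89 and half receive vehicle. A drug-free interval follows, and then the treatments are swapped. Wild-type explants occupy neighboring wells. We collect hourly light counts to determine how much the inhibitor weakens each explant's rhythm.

1. Book two medium changes, each followed by recording, between treatment periods. Mutants usually remain arrhythmic after one change despite H-89 being reversible. Swapping then would carry suppression into the vehicle period and understate the drug's effect.
2. Move each insert into a clean well of warm, drug-free medium with 0.1 mM luciferin. Record at 36 °C for three to seven days, so that several long cycles could appear.
3. Transfer into fresh medium again and record for at least another week. This is the change that usually restarts mutants. Extra rinses on the first day are an untested substitute.
4. Give vehicle and wild-type wells identical changes to keep handling equal. Wild types recover immediately, so never use them to time the swap.
5. Swap only when detrended traces show repeated peaks spaced like that explant's baseline. Mutant cycles are irregular, so a 24-hour criterion would reject real recovery.
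6. Log the fraction recovering after each change. The supporting evidence is limited and the best interval is unknown, so check that this schedule works in your plates.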